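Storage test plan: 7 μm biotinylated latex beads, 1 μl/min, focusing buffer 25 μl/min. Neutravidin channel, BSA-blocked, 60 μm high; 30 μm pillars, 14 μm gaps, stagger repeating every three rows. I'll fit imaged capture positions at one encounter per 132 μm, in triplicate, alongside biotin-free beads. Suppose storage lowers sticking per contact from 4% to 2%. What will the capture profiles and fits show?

Your fit depends on beads meeting pillars at regular intervals, so I first checked whether the stagger could steer them off that pattern. The array resembles a deterministic lateral displacement device with a 44 μm pitch and a one-third row shift. With 14 μm gaps, the critical diameter for sustained sideways bumping is roughly 11 to 12 μm. Your 7 μm beads are well below that, so they should zigzag with the laminar flow, passing close to a pillar about once every three rows, or 132 μm. Doublets could be deflected, but you can exclude them from the images.

Not every close pass need be a true contact, so the fitted probability is an effective value per encounter. With the same geometry and flow in fresh and stored channels, that factor should largely cancel in the comparison. Nonspecific trapping would matter if it approached a percent or so per encounter, but that is unlikely for single beads half the gap width on blocked surfaces, and your biotin-free beads will measure it.

Expect two approximately exponential profiles, with the stored channel's starting lower and extending farther downstream. Captures per 132 μm bin will fall by a factor of 0.96 per bin when fresh and 0.98 after storage, giving decay lengths of about 3.2 and 6.5 mm. Half the beads will be caught by about 2.2 and 4.5 mm, respectively. For equal input, the stored channel will catch half as many in the first bin, and the curves will cross near 4.5 mm. Total capture may differ little in a long channel, about 95% versus 78% over 10 mm and closer beyond that. The semilog slope will nevertheless halve, and the fits should return about 4% and 2%, showing the twofold loss.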